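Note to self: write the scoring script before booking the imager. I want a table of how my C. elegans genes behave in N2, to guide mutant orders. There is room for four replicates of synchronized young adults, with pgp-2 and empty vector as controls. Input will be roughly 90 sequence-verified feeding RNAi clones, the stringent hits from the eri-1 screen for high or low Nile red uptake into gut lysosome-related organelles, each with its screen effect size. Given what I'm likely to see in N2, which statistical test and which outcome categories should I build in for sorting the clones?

Sequence verification removes clone identity as a worry, and synchronization limits differences in granule staining with age. Nile red would be a poor measure of fat, but lysosome-related organelles are the intended target. What I can't carry over unchanged is the knockdown. These hits came from eri-1 animals, which have enhanced RNAi, and the same bacteria may silence less effectively in N2.

That loss won't be equal across genes. The intestine responds well to feeding RNAi, so many genes acting there should repeat. A gut phenotype can also originate in neurons, which respond poorly, or require nearly complete depletion. A good pgp-2 result shows that intestinal RNAi worked for one sensitive target, without vouching for those cases. Selecting stringent hits also tends to inflate their original effects. I therefore expect a mixture of strong, weakened and absent phenotypes, in proportions I can't predict. Calling the absent ones false positives could steer orders away from genes whose mutants would be informative.

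Rerunning everything in eri-1 would help separate strain sensitivity from screen noise, but it would double the imaging, and the table can guide orders without settling that cause. For the test, worms sharing a plate aren't independent, so the sample size is four, assuming separately prepared replicates. Variance estimates will be unstable, and borrowing information across 90 clones should help.

I would script a moderated t-test on mean log intensity per replicate, comparing each clone with empty vector and blocking by replicate, two-sided, with Benjamini-Hochberg correction at 5%. Report each effect and confidence interval beside its screen effect, and fix a minimum meaningful change beforehand. Sort significant results into reproduced strongly, reproduced weakly or reversed, using direction and that minimum. Sort the rest into little effect under N2 RNAi, when the whole interval lies within the minimum on both sides, or inconclusive otherwise. Order mutants for the strongly reproduced genes first, and keep both nonsignificant categories eligible, ranked by screen effect and marked as eri-1 hits with knockdown unverified in N2.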